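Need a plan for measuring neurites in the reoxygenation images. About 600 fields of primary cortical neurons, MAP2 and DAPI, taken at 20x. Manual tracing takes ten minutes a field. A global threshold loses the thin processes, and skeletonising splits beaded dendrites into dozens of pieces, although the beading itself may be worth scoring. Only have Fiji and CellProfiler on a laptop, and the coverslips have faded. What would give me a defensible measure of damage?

I'd use MAP2-positive dendrite length per field as the main measure, with a beading index and neuron count alongside. Summed length doesn't depend on dendrites staying connected, and Fiji can batch all three from your existing images.

Start with about 20 fields spanning healthy to badly damaged. Subtract background (rolling ball around 50 pixels), then run Tubeness with sigma near the radius of a thin dendrite, usually 1 to 2 pixels. This enhances faint processes before thresholding. Remove cell bodies using a slightly enlarged soma mask, skeletonise, and sum the branch lengths from Analyze Skeleton. Count non-pyknotic DAPI nuclei within MAP2-positive somata. Report length per neuron too, but cautiously, since it can rise when neurons die.

For beading, threshold the background-subtracted image without Tubeness, which suppresses round objects. Exclude somata and run Analyze Particles, starting at circularity above 0.7 and area around 1 to 15 µm². Divide bead area by total dendritic area. The fraction of skeleton length in pieces under about 10 µm is a useful cross-check, turning your fragmentation problem into a measurement.

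Fading since imaging doesn't matter. If it happened before or between sessions, dim dendrites can masquerade as fragmented ones, so set thresholds relative to each image's background noise, compare within staining batches and avoid intensity readouts. Check that your dimmest controls still score as healthy.

Then lock the settings and validate on 20 different fields, traced in SNT and scored for beading while blinded. That takes about half a day. Check that the error is similar in injured and control fields, then run the macro on everything, saving overlays for inspection. Average fields within coverslips, and use independent cultures as your n.

If segmentation fails validation, overlay a fixed grid on five random fields per coverslip and count dendrite crossings blind, marking each as smooth or beaded. This established stereological approach gives length density and percent beading in a couple of minutes per field.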